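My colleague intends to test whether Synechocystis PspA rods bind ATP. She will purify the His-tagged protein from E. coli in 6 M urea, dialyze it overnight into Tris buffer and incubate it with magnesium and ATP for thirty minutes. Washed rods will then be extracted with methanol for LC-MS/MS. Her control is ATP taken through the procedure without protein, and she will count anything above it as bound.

The plan needs rods that never meet ATP. Refolded PspA can yield traces of both ATP and ADP even after urea and dialysis, with none supplied. Her control contains no protein, so anything arriving with the rods would be scored as binding. Retention of E. coli nucleotides is one untested explanation, while extraction contamination and instrument carryover are also possible.

She should begin with replicate extracts of untreated rods at two amounts, plus buffer, using fresh reagents. These go on the instrument after a clean solvent injection and before standards or treated samples. Spiking them afterward will show whether traces are detectable or sensitivity must improve.

Peaks in the blanks call for cleanup and a repeat. Peaks that exceed the blanks and increase with protein put nucleotide in the preparation, so every batch needs measuring. With no peaks and visible spikes, that batch needs no correction.

I would approve the experiment with matched untreated rods and with buffer blanks extracted and injected between treated samples. If the rods carry enough to matter, she should start by subtracting their content per mole and report net gain.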